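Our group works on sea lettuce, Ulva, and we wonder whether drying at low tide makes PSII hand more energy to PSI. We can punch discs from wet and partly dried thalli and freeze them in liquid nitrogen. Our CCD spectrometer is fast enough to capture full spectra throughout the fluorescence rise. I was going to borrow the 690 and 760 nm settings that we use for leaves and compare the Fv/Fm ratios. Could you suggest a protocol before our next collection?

Let the alga's own Fv/Fm spectrum decide the PSI wavelength, and then estimate how much PSII light is left there. In frozen leaves, PSII has a slowly fading tail that extends beyond the PSI band, so purity is best near 750 nm and worsens further out. A plain ratio counts that tail as transferred energy. If drying changes its share, you could see a treatment effect without any change in spillover.

The leaf evidence covers only a few flowering plants, and algal PSI bands can lie elsewhere, so do the following separately for wet and dried thalli.

First, standardise light history. Thirty minutes of weak far-red light gives State 1 in leaves, but check that it does so in Ulva.

Next, record inductions at 77 K from fresh, matched replicates. Extract the Fm spectrum, plus R = Fv/Fm at 690 nm and at 730, 740, 750, 760, 770 and 780 nm. Take the wavelength with the smallest R as your PSI channel. If that falls at an edge, widen the scan.

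Then fit the far-red points by least squares to R(λ) = γ(λ)·R690 + [1 − γ(λ)]·RI, with γ(λ) = (a + bλ)/Fm(λ). Here γ is PSII's portion of Fm, and the unknowns are a, b and RI, the ratio for uncontaminated PSI. Try a slightly curved, falling tail too, expecting γ to move by a few hundredths. Avoid templates from isolated PSII particles, whose vibronic shoulder may not suit intact tissue.

Trust the result only if the fitted curve follows the dip, RI is smaller than all observed R values, and 0 ≤ γ ≤ R/R690.

Finally, compute S = (R/R690 − γ)/(1 − γ) at your channel. This is the part of PSI fluorescence at Fm due to spillover. Show whether the drying effect survives varying each group's γ from 0 to 0.20. PSI's intrinsic emission, Fm·(1 − R/R690), needs no γ.

When you write up, state that you assumed pure PSII emission at 690 nm, a wavelength-independent Fv/Fm for each photosystem, and steady intrinsic PSI emission during the rise.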